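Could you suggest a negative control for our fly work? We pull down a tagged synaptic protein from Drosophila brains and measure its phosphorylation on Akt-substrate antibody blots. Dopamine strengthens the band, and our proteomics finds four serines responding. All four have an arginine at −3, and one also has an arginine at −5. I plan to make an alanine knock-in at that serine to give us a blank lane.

Expect that knock-in to keep the band, perhaps fainter. Akt-substrate antibodies can recognize sites without the −5 arginine, so all four serines are candidates, and a blank lane will probably require combined substitutions.

Before making flies, express wild type, single mutants and combinations up to the quadruple in dopamine-responsive cultured cells. Blot with and without dopamine, divide phospho-signal by recovered protein, and choose a combination whose induction falls to background while the protein stays functional. This check matters because the supporting evidence is narrow, and motif fit cannot tell you each serine's share.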